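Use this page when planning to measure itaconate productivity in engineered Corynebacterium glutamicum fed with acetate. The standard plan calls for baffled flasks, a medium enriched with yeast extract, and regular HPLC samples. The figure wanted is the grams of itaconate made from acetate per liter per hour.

1. Run triplicates with and without acetate. Yeast extract accounts for nearly all the product in one diol-making E. coli, so check for that here.
2. Divide the titer difference by elapsed time, because raw productivity includes background.
3. Keep the medium if acetate clearly adds product.
4. Otherwise, change it, since subtraction cannot restore production. That E. coli produces from 5 g/L acetate in defined medium with vitamins and 0.88 g/L starting aspartate, which is only a lead for Corynebacterium. Move to your host's defined medium and retain the acetate-free flasks.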